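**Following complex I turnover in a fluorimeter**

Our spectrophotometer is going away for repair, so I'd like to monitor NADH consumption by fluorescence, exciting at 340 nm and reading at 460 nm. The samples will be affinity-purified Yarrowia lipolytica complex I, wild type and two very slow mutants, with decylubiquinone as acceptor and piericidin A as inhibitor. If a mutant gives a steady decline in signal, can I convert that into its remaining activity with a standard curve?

A fluorimeter sees NADH disappear whichever enzyme consumes it. Purified Yarrowia complex I can carry NDH2, an alternative dehydrogenase that largely ignores piericidin and can make a dead mutant seem active and resistant. Calibration cannot separate the two. Work with deamino-NADH, which also fluoresces and is oxidized by complex I but only poorly by NDH2, so most of the false decline goes away. Build your standard curve with deamino-NADH, run all three enzymes with and without 1 µM piericidin A, and count as remaining activity the inhibitable rate above inhibited wild type.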